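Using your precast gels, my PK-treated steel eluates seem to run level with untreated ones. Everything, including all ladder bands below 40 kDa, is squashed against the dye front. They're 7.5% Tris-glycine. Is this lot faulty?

The lot is very unlikely to be faulty. A 7.5% Tris-glycine gel is too open for this job, and proteins below about 40 kDa normally run at or near the dye front, just as your ladder shows. Full-length PrP reaches only about 35 kDa and its PK-resistant core runs at roughly 19 to 30 kDa, so treated and untreated samples end up together whether or not digestion worked.

I'd switch to 12% Tris-glycine, which works with your existing buffers. Run at 120 to 150 V and stop as the dye reaches the bottom. Running the 7.5% gels for longer won't help, but they remain good for larger proteins.

There are also some useful alternatives.

- A 15% Tris-glycine gel is better for small differences in the unglycosylated band near 19 to 21 kDa.
- A 4 to 20% gradient suits blots where you also need to see large proteins or aggregates.
- A 12% Bis-Tris gel gives sharp PrP bands, but needs MES or MOPS running buffer.

On the next gel, load treated and untreated eluates side by side, along with known positive homogenate with and without PK. Include digested normal brain, which should be blank. Leftover eluate frozen in sample buffer is fine after reheating at 95 to 100 °C for 5 to 10 minutes. Transfer to 0.2 µm PVDF and probe with an antibody against the PrP core, since PK removes the N-terminus.

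Successful digestion of the homogenate should give three bands shifted down by about 6 to 8 kDa. If the ladder resolves but the eluates still run level, look at the homogenate control. No shift there points to inactive PK, so make fresh stock. A shift in the homogenate alone need not mean poor digestion, because resistant PrP dried onto steel and digested before elution can give weaker bands at unchanged positions. This may not hold for every strain or surface, so check with steel coated with normal brain and processed identically. If PK clears a good signal from that control, count the bands surviving on infected steel as resistant PrP. If it doesn't, rinse off any residual cleaner and titrate the PK.

If the small ladder bands still bunch on a 12% gel with fresh running buffer, send us the lot number and a gel image.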